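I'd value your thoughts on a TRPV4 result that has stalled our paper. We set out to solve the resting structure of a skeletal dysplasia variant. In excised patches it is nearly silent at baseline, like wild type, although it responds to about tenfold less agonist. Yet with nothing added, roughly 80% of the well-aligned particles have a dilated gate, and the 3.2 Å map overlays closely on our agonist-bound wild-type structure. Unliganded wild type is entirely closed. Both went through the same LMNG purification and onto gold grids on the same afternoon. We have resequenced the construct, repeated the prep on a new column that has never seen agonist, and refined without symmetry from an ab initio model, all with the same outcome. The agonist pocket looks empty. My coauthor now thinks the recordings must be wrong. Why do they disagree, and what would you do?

Both results are probably right. Most likely the mutation lowers the energy cost of opening, and LMNG lowers it further by removing the bilayer and stripping lipids that stabilize the closed state. Wild type has enough margin to stay shut, while the variant tips over, so a closed wild type does not show that the conditions are neutral. The tenfold agonist shift is the clue: resting open probability could rise from 0.0001 to 0.01 and still look nearly silent. Your controls already make contamination and reference bias unlikely, but detergent effects vary between channels, so LMNG's role needs testing.

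I would put both proteins into nanodiscs, keeping detergent exposure brief and lipid present throughout. Start with MSP2N2 and soy polar lipids or a POPC-based mixture with 10 to 20% cholesterol. If you need a fluorinated detergent to fix preferred orientation, add it to both samples, since it may also shift gating. In parallel, freeze the variant with an antagonist such as GSK2798745 or HC-067047 at about 20 to 50 µM. Adding it to your existing prep is the quickest test, since closure would show that the channel still gates reversibly. It also gives you a fallback structure, though you must call it inhibited and compare it with similarly treated wild type. If nanodiscs still favor opening, try vesicles, which are harder to solve but closer to your patches.

Two lesser possibilities are cheap to check. Inhibitory RhoA can copurify with TRPV4, so blot both preps in case the variant has lost it, and add it back if so. Closed particles might also align poorly, so reclassify the discarded ones and see what fraction of all channels that 80% represents. While there, compare lipid densities between the maps.

To settle things with your coauthor, reconstitute the LMNG-purified variant into liposomes and record from it. Low basal activity with a robust agonist response would show that the very protein you imaged rests closed in a membrane. Normalizing your existing baseline currents to saturating agonist in the same patch also addresses low channel numbers.

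Keep the current structure in the paper as a ligand-free, open-like state in detergent, without presenting the 80% as an open probability in membranes. Beside the identically prepared, closed wild type, it agrees with your agonist responses and supports easier opening as the disease mechanism.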